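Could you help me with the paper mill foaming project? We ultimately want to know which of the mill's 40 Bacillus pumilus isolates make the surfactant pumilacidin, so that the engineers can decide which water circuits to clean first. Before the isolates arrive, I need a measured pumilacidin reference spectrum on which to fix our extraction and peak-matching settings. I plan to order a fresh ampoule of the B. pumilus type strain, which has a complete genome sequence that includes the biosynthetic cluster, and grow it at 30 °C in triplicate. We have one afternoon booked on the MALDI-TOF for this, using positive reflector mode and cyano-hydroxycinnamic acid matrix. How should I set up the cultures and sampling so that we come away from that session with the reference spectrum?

What has to be true for that afternoon to work? Pumilacidin must be made, recovered and ionised, so I start with the cells.

Does the cluster guarantee production? No. The synthetases also need expression and activation by a phosphopantetheinyl transferase. A type strain is chosen for taxonomy, and nothing you describe shows that this one produces pumilacidin. A fresh ampoule limits drift but cannot repair an inherited defect, so all three replicates could be blank together.

Could I simply sample too early? Lipopeptides of this family generally accumulate towards stationary phase, so harvests at 24, 48 and 72 hours should cover that, and 30 °C is reasonable.

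Where might I lose the product? It can collect in foam or stay on cells. Acidifying whole culture, with its foam collapsed, to pH 2 and extracting the pellet with methanol should recover both fractions while leaving most salts behind.

Would the instrument miss it? That is unlikely with your matrix and mode. I would expect homologues 14 Da apart at roughly m/z 1,030 to 1,130, largely as sodium and potassium adducts. Some overlap with surfactins, however, so mass alone cannot establish identity.

What remains unresolved? Production does, and a blank spectrum would not tell me whether the strain or the extraction had failed.

I would therefore grow your triplicates in shaken LB at 30 °C without antifoam, extract all three time points beforehand alongside uninoculated medium, and take one precaution: obtain authentic pumilacidin, or a chemically verified extract, before the session. Spot it directly for the reference spectrum, and spike it into a culture aliquot before extraction to check recovery. If it cannot arrive in time, move the booking.

How sure am I? I am confident that the verified material will give you a usable spectrum, but I cannot predict whether the type strain will.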